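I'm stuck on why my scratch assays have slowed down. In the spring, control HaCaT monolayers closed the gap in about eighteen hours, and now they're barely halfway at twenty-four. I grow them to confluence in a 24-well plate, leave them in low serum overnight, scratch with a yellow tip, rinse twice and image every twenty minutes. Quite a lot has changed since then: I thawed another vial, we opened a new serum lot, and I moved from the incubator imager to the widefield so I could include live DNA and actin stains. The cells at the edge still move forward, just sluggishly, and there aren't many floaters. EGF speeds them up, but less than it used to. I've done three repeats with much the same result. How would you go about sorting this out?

I'd suspect the live stains and their illumination first. SiR-actin and similar probes can slow migration, and repeatedly excited Hoechst is phototoxic.

Run these comparisons together, photographing incubator plates only at 0 and 18 hours:

- Compare stained and unstained wells in the incubator. If staining slows closure, omit it, since phase contrast is enough. If you need actin, try the weaker-binding SiR-XActin (0.5 to 1 µM, left in, without verapamil), checking that closure matches unstained wells.
- Repeat on the widefield, including wells imaged only at the endpoints. If only repeatedly imaged wells lag, reduce the light. If all lag behind the incubator plate, check medium temperature, CO2 and evaporation.
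- Compare old and new serum on unstained cells, and switch lots if the old one rescues closure.

If everything stays slow, test for mycoplasma and thaw an earlier passage. Compare edge speeds in µm per hour, because wider scratches alone delay closure.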